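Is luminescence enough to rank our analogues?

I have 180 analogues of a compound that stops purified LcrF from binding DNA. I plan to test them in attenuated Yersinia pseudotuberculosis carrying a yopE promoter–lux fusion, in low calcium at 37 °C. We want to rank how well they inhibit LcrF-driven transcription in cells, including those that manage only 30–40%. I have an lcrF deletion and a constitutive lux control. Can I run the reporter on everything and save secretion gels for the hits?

Yes, that order suits your question.

A yop reporter causes trouble when you want modest inhibitors of the secretion apparatus. Those affect the promoter indirectly, through feedback that seems to need about 70% inhibition, although the evidence for that figure is sparse. Weaker blockers can then go unseen. You are ranking inhibition of transcription driven by LcrF, which activates the yopE promoter directly. Your signal does not have to wait for that feedback, so go ahead as follows.

1. Pregrow the reporter strain in low calcium at 26 °C. Add a dilution series of each analogue, shift to 37 °C, and read light and cell density at a fixed time within the assay's linear range. Put vehicle, the parent compound and the lcrF deletion carrying the reporter on every plate.

2. Divide luminescence by density to get L, and calculate inhibition as 1 − (L_compound − L_deletion)/(L_vehicle − L_deletion). Use enough independent replicates to distinguish a 30% drop from noise.

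3. Run the constitutive lux strain in parallel. Set aside analogues that dim it or impair growth, since they may be affecting light production or general health.

4. Fit concentration–response curves and rank by potency and maximum effect. For analogues that never reach half inhibition, report the effect at a shared, nontoxic concentration.

5. Repeat the hits at 37 °C in high calcium, where secretion feedback is off. The deletion will show whether there is room to detect a further decrease. Reduced signal in both media supports an effect on expression, while a reduction confined to low calcium suggests feedback. Check unrelated genes and virulence plasmid copy number before crediting LcrF.

6. Take your best analogues to secretion gels, then test translocation into host cells, watching for toxicity.

Measuring secretion for all 180 is unnecessary for this ranking.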